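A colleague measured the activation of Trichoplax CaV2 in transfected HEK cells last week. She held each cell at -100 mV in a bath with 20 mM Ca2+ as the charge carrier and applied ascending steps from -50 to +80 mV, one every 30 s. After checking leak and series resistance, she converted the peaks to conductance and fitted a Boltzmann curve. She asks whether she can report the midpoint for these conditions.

The charge carrier is Ca2+, and this channel's Ca2+ currents are stable at 30 s intervals. Its pulse-by-pulse decay arises in Ba2+, where even 60 s rests leave later steps too small and each test step needs a 50 ms prepulse to -200 mV immediately beforehand. That prepulse leaves Ca2+ currents unchanged, and she has no Ba2+ recordings to match, so there is no reason to add it. Her ordinary series and fit are appropriate. She should report the mean midpoint and its spread across cells, stating the bath and sweep interval.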